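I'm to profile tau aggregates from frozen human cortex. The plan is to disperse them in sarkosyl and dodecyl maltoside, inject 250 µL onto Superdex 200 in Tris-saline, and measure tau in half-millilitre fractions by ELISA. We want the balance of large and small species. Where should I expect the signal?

These are adhesive particles, and they'll part company with their detergent inside the column. Sieving would send large ones out first, but any binding to the resin delays them and shrinks their apparent size.

Large prion multimers from late-disease brain can appear near BSA this way, probably released by following micelles, which can also overwhelm light scattering. Even for prions the evidence is mixed, and some preparations really are small. For tau I have only a suspicion: large aggregates belong at the void, but might turn up with the micelles and inflate my small fraction.

So I'll assay from before the void until well past the micelles, and run a detergent blank. I'll repeat with both detergents in the buffer, which should move adsorbed material earlier. Before assigning any sizes, I'll sediment the load and any late peak on velocity gradients beside tau monomer and standards. If the methods conflict, I'll report the sedimentation bound.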